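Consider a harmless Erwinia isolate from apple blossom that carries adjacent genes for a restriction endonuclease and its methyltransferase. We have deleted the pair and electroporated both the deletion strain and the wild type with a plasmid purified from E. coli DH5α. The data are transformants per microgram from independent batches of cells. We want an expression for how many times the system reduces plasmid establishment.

A colony requires DNA to enter and then survive every barrier. Let U be efficiency without restriction, R the system's fold restriction, and B that of other barriers. Assuming equal uptake:

E(wild type) = U/(RB)

E(deletion) = U/B′

Their ratio, deletion over wild type, is RB/B′, which equals R only if B′ = B. However, losing the methyltransferase can derepress a nuclease that attacks methylated DNA, including DH5α plasmid. If B′ approaches RB, the ratio approaches one however large R is.

Inactivating only the endonuclease preserves methylation, and hence B, giving:

**R = E(endonuclease-only mutant)/E(wild type)**

Use plasmid with unprotected sites, and calculate intervals on log efficiencies. Wild-type-derived plasmid should give about one.

Nobody knows how commonly B changes, but the model makes two testable predictions. A methylation-dependent barrier makes the deletion strain accept plasmid from itself much better than plasmid from the wild type. Expressing the methyltransferase while growing its competent cells should also return B′ towards B, improving transformation over an empty-vector control with methylated plasmid, but not with its own.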